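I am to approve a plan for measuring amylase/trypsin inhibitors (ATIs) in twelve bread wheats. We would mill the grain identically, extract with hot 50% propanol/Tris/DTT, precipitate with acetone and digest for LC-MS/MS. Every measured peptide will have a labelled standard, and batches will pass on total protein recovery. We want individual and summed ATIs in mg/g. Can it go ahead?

Ion suppression is the obvious objection, but the labelled standards cover it.

I am less comfortable with making a claim about the whole from whatever survives processing. If survival depends on a property that sets the target apart, totals fall and proportions shift. Geneticists meet this when they keep only positions read successfully in nearly every genome: variable positions fail most often, so the tidied data understate diversity.

Our filters are dissolving and precipitating, and ATIs differ from gluten in being salt-soluble. At a few percent of the protein, they could run short while every batch passed. I would report too little ATI, and might misrank wheats with different inhibitor mixtures. Standards added afterwards cannot restore missing protein.

The particulars are something I have to know rather than deduce. This workflow can give less summed ATI than plain bicarbonate, with 0.19, 0.53 and WASI hit hardest. Solubilisation may be at fault, but hasn't been separated from precipitation or digestion.

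I'll amend the plan to two 30-minute, room-temperature extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, pooled and vacuum-dried. Since other labs' findings vary, I'll first put three contrasting flours through both preparations in triplicate, and approve the full run once I have compared recovery of each ATI.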